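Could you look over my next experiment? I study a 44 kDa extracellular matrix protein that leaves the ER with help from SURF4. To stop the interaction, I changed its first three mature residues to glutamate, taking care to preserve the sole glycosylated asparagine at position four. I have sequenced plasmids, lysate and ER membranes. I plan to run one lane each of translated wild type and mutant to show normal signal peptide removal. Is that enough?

Your three glutamates sit directly between the cleavage site and the acceptor asparagine. That arrangement can abolish glycosylation with the sequon intact and cleavage unaffected. Wild type can acquire its glycan despite co-translational receptor binding beside it, so your mutant may run 2–3 kDa lower, and two lanes won't explain why. Other labs' experience is mixed, and some acidic mutants remain glycosylated, so check directly.

1. Make the position-four glutamine substitution alone, with your glutamates, and with a cleavage-blocking mutation.
2. Translate all five constructs and treat half of each reaction with proteinase K. Score protected bands, since precursor stuck outside the membranes can pass for glycoprotein.
3. Run them together until the 26 kDa marker runs off.
4. If your mutant matches both cleavable glutamine constructs below wild type, it is cleaved but lacks sugar. If it sits above its glutamine partner, it is glycosylated. Should those two controls separate, consult the uncleaved one to tell charge from retained signal peptide.
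5. Digest with Endo H. A downward shift means a glycan was present.

If yours lacks it, confirm that the glutamine-only protein binds SURF4 and is secreted, then compare the motifs in that background.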